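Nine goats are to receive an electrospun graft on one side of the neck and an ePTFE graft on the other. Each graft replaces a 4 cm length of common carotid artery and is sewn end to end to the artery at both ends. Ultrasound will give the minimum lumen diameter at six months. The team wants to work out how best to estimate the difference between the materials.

Keep both materials in each goat, randomize their sides, and analyze the difference within each animal. The reason follows from how a diameter arises:

diameter = material mean + goat effect + error.

The goat effect covers shared influences such as vessel size and healing tendency. Subtracting the ePTFE value from the electrospun value cancels it, leaving d, the material difference plus error. Estimate that difference as mean(d), with a 95% interval of mean(d) ± 2.31 × SD(d)/√9. Record occluded grafts as zero so that failures stay in the data.

This reasoning needs the animals to tolerate both implants. That can fail when grafts run from carotid to jugular, because stenosis at both venous junctions can obstruct drainage from the head and cause brain edema in roughly four weeks. One graft per goat is then preferable. Labs disagree about that hazard, so anyone using such shunts should check it by imaging both veins.

Here every anastomosis is arterial and neither jugular receives a graft. The paired design stands, with routine monitoring of the arteries.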